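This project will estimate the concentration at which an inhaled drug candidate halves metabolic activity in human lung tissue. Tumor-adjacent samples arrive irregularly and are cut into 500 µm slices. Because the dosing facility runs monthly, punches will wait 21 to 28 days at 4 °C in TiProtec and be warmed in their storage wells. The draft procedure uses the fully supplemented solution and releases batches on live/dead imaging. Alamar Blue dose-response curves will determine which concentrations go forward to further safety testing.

Punches for dosing will be stored without the iron chelators deferoxamine and LK 614. Under this schedule, including them can leave activity about twofold lower at three weeks and fivefold lower at four. Vehicle controls would then sit near background, making the curves noisy and describing the drug's effect on already impaired tissue. Live/dead imaging misses this loss, so batches will be released on function.

1. We will rest slices overnight in culture medium, record each donor's baseline, and randomize 4 mm punches from the same slice across conditions.
2. Each punch will be stored in 500 µL of solution with 1% penicillin/streptomycin, without changes. Because support for omitting chelators is limited, the first donors will also supply punches stored with freshly added 100 µM deferoxamine and 20 µM LK 614.
3. At the actual dosing age, check punches will be rewarmed in their solution for three hours at 37 °C. Triplicates will then receive Alamar Blue for two hours in warm, phenol-red-free DMEM/F-12. A day 14 check cannot substitute, since the formulations still perform alike then.
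4. Retained activity will be calculated per donor as 100 × (stored signal − blank) / (baseline signal − blank). We will confirm the formulation from within-donor differences before dosing, and release batches against a minimum activity fixed in advance.
5. Drug response will be calculated as 100 × (treated signal − blank) / (vehicle signal − blank), using vehicle punches of the same donor and storage age. We will fit a logistic curve for each donor and summarize the concentrations giving 50% of vehicle activity by their geometric mean and confidence interval.
6. Every estimate will be reported with its storage duration and retained activity.

Even chelator-free tissue loses about half its activity in four weeks, and its drug sensitivity may differ from that of fresh tissue. We will therefore seek slots within 14 days where possible and confirm the selected concentrations on fresh slices.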